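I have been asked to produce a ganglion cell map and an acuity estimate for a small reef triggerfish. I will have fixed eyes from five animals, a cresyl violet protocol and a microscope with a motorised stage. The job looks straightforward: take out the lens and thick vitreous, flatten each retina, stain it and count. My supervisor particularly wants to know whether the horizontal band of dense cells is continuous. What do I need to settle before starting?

I need to know that I can see the cells in that band. Triggerfish vitreous can stick along the central meridian, and mounts with remnants can have uncountably faint areas. If the remnants are what weakens the stain, as seems likely, more thorough removal is the sensible thing to try first. I will hold back some eyes for that.

Counting straight through would turn overlooked cells into low density. Missing half at the peak would take about 30% off my acuity estimate, and normal edge counts would give no warning. So I will sketch remnants, compare central and peripheral staining beforehand, and mark faint areas as missing.

Should the stain be uneven or the band broken, I will compare especially well-cleared retinas with routinely prepared partners, stained together and counted blind on one grid. If vitreous makes the gaps, they should match remnants and disappear with clearing. If sampling or crowding makes them, halving the grid size and identifying cells carefully should help.

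I will judge continuity and acuity only where the whole band and peak stain evenly.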